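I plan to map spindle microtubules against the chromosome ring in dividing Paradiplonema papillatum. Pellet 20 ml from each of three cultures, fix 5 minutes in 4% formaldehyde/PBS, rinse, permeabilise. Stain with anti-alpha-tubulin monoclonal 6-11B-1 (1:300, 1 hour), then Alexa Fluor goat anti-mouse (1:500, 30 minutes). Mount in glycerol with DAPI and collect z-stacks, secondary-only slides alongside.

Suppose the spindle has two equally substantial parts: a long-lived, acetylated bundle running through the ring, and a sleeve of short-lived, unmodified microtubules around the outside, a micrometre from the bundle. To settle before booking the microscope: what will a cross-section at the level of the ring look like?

What reaches the image depends on which microtubules survive preparation and which then bind the antibody. Short-lived microtubules could be lost during pelleting or a brief fixation in PBS, which is dilute for a marine cell. That might thin the sleeve, though formaldehyde usually preserves at least some dynamic spindle microtubules.

The larger loss comes at staining. Although sold as an anti-alpha-tubulin, 6-11B-1 specifically recognises alpha-tubulin acetylated at lysine 40. The bundle carries that epitope, whereas your unmodified sleeve does not. Even a perfectly preserved sleeve will therefore bind essentially no primary and receive no fluorescent secondary. A micrometre of separation is resolvable laterally, but half the spindle will be unlabelled. Secondary-only slides will look clean, and all three cultures will agree, so neither will reveal the omission.

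Your cross-section will show a DAPI ring with one bright spot or patch of tubulin in its centre and no sleeve around it. Any acetylated cortical microtubules will appear separately at the cell outline. You could easily conclude, wrongly, that the spindle runs only through the ring.

Before booking, add an antibody that recognises tubulin regardless of acetylation, such as a rabbit pan-tubulin checked on this species, with a spectrally distinct, cross-adsorbed secondary. Mouse DM1A is another candidate, on separate slides or with isotype-specific secondaries. Fix promptly at growth temperature in an osmotically matched buffer. The bundle should then appear in both channels and the sleeve only in the general tubulin channel.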